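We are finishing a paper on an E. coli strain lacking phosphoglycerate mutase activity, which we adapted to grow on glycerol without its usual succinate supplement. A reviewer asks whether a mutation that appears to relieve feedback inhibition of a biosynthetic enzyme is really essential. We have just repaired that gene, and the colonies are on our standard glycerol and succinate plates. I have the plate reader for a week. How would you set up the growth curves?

First get the repaired strain off glycerol. Many different substitutions can break feedback inhibition, so it may be one mutation from regaining growth. Succinate keeps the population growing, but glycerol can still enrich those suppressors, which would then make your allele look dispensable.

Restreak on M9 with 40 mM succinate and xylose, which feeds the same side of the block as glycerol. About 5 to 10 mM xylose is a starting guess. Verify eight colonies across the whole gene and preculture each separately in that medium, alongside the evolved parent. This swap is unproven in your background, so run the old medium in parallel and check both escape and parental growth.

Wash three times in carbon-free M9 at 6,000 × g for three minutes. Inoculate at OD600 0.01 into 20 mM glycerol, including supplemented controls, and plot individual curves for at least five days.

Viable but flat revertants beside a growing parent support necessity. Scattered lags suggest suppressors, so resequence the gene in anything that grows. If it is unchanged, retest isolates and sequence their genomes.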